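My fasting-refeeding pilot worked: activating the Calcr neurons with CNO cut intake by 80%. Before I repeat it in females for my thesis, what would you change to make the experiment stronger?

The most valuable change is to show that the 80% drop needs both the receptor and the drug. If the pilot lacked them, add Cre-positive littermates injected with an mCherry-only virus, and give every mouse both CNO and vehicle in counterbalanced order, a week apart. Plan on 8 to 10 per group, since pilots tend to overestimate effects and some injections will miss, and test the virus by drug interaction. If you want to claim a sex difference, run males alongside.

Next I'd ask why they stop eating, because an examiner will wonder whether such a large effect reflects nausea or immobility. Film the refeeding to see whether they approach food, eat briefly, groom and rest, as sated mice do. Then run a conditioned taste aversion test, pairing novel saccharin with CNO and using lithium chloride as a positive control. Do that last, so learned aversion can't contaminate the feeding data.

Check the dose before the main run. In some brainstem populations, a routine 1 mg/kg causes a torpor-like state that itself cuts intake, which mCherry controls can't rule out. Your neurons may not do this, but fasting favors torpor. Compare vehicle with 0.03, 0.1, 0.3 and 1 mg/kg, measuring temperature before and two hours after, plus hourly energy expenditure if you have calorimetry. Use the lowest dose that reduces intake while sparing both. If none does, report the effects together.

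Keep the fast length and time of day the same as in the pilot so the results are comparable. Give the females a week to adjust to the test housing and three days of saline injections, and fast them in clean cages so there are no hidden crumbs. Inject 30 minutes before returning food, then weigh it blind to treatment at 0.5, 1, 2, 4 and 24 hours, with body weight at the end, to catch any rebound. Estrous stage affects intake, so record it with a smear after each test, though I wouldn't schedule around it.

Finally, give CNO 90 minutes before perfusion and stain for mCherry and Fos, having written down your targeting exclusions beforehand. Don't refeed that day, since a meal itself induces Fos in feeding circuits. If you have time for one more session, test unfasted mice at dark onset, which shows whether the neurons also suppress ordinary eating.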